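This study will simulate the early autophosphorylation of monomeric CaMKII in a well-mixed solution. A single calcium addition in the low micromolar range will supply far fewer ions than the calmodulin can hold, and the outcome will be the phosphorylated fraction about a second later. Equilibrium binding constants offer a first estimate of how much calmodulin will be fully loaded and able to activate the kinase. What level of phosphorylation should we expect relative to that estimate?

Base the expectation on a kinetic model that follows each calmodulin lobe. It can predict about a hundredth of the phosphorylation obtained by letting only equilibrium, fully loaded calmodulin bind, although the ratio must be calculated for our concentrations. We will integrate mass-action equations for all nine lobe occupancies, on and off the kinase, conserving calcium throughout. Subunit pairs will react at about 1 per second with four ions bound, and 10 to 20 times more slowly with one lobe filled. We will use this model unless the simpler calculation, run as intended, matches it at our sampling time.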